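In cross-linked fly S2 cells and budding yeast, many promoters that look nucleosome-depleted yield short, histone-associated DNA fragments after light micrococcal nuclease (MNase) digestion and core-histone immunoprecipitation (ChIP). Standard profiles make these promoters look empty because the fragments fall below the nucleosome size window and are swamped when all sizes are pooled.

The fragments may come from fragile nucleosomes that MNase cuts internally, or from particles that are already small or partly unwrapped.

Check for them in paired-end H3 or H4 ChIP data. Without ChIP, you cannot attribute short fragments to histones.

1. Use at least two MNase concentrations, tenfold or more apart, including a very light digest. Two give nearly the same scores as four, and these relative scores need no spike-ins.

2. Split each digest into short fragments (under 140 bp) and nucleosome-sized fragments (140–200 bp), confirming that the boundary lies just below your nucleosome peak.

3. Normalize each class to its own total as counts per million (CPM), and plot both around transcription start sites for the lightest and heaviest digests.

4. Calculate fragments per nucleosome as fragment count × repeat length (about 170 bp) / mappable genome size. Aim well above 240 overall and 1.3 for light-digest short fragments, since those depths still lose half or more of callable positions.

If a light-digest short-fragment peak sits in the nucleosome-sized trough, analyze it separately. Expect it to fade with heavier digestion, although relative profiles cannot show how much is destroyed. If no peak appears despite light digestion and ample depth, keep the usual analysis. If short fragments were discarded or depth is low, recover or sequence more before deciding.

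One workable recipe for individual sites is to call positions from light-digest short fragments, keeping those with at least five fragments and either no overlapping ordinary nucleosome or fourfold normalized excess over nucleosome-sized signal. Regress log2(CPM + pseudocount) on log2(MNase concentration), correct the slopes for GC content with LOESS (span 0.1), and rank the most negative first. Plot slope against rank, each scaled to span 1, and keep sites until the smoothed curve's gradient falls below 1.

The signal also occurs at yeast gene ends, but not at S2 gene ends. Yeast ChIP against modifications such as H3K4me3 misses it, so such negatives do not show depletion. Mammalian chromatin yields similar short fragments, but their histone association isn't established. Run the check there, in other fly tissues and with uncross-linked chromatin.

Use the usual size window to map the positions and spacing of full-length, MNase-resistant nucleosomes. Before calling a promoter histone-free, inspect the lightest digest's short fragments after core-histone ChIP, and report any peak as histone-associated DNA.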